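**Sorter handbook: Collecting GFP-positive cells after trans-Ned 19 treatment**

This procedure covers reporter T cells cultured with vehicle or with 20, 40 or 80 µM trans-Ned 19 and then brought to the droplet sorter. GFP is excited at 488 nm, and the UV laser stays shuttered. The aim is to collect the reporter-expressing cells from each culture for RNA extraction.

1. Prepare identically handled GFP-negative cells at every concentration, including vehicle. The drug can contribute green signal despite the shuttered UV laser.
2. Record these tubes first. The evidence comes from one laboratory, so our sorter needs its own check.
3. Draw one sort gate per concentration, above the 99.5th percentile of the corresponding negatives. A vehicle gate can consistently collect more nonexpressing cells as the dose increases.
4. Switch to the matching gate whenever you load another culture, because regating afterward cannot remove wrongly collected cells from the tube.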